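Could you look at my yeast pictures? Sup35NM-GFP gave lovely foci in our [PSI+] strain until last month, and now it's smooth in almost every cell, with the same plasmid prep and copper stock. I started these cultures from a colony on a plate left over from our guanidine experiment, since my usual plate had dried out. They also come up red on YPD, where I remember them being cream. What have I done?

You've almost certainly picked a cured colony. I can't see the pictures here, but red colonies and smooth GFP both indicate [psi-]. Guanidine inhibits Hsp104, which the prion needs to propagate, and the loss persists after the drug is gone.

1. Streak your [PSI+] freezer stock on YPD and pick a cream colony that also grows without adenine.
2. Transform it and induce as usual. The foci should return.
3. If you have no stock, try reviving cells from the dried plate in liquid YPD, or request the strain again. Inducing [PSI+] afresh is a last resort, as you may get a different variant, and guanidine usually also removes the [PIN+] needed for induction.

Freeze the recovered strain straight away, and keep the red one as a matched negative control.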